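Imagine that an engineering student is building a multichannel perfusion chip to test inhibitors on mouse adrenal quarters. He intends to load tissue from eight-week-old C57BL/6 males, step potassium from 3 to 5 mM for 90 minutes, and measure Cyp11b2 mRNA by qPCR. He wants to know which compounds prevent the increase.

**1. What should he change first?**

He should use females. In conventional perifusion, their fragments roughly double the transcript, while male fragments show no detectable rise for a compound to prevent.

**2. How should he check the response on his chip?**

Without inhibitors, he should run each mouse's glands in separate channels, one at 3 mM and one at 5 mM. Fold induction is 2^(−ΔΔCt), calibrated to the 3 mM gland.

**3. When can screening begin?**

He should troubleshoot if nothing responds, and begin once female tissue shows induction on the chip.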